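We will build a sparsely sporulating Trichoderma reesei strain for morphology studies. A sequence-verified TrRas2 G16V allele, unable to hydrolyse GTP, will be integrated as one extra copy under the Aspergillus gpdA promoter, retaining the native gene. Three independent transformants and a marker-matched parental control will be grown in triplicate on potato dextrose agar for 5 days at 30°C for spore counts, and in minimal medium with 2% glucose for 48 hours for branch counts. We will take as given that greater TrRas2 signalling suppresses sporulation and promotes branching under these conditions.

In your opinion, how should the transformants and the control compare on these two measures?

Ras proteins signal while bound to GTP and switch off by hydrolysing it. The G16V protein cannot do this, so it accumulates in the active state. The Aspergillus gpdA promoter drives constitutive expression in T. reesei and should work well on both glucose-containing media.

The retained native gene could matter if the mutation were recessive, but this is a dominant gain of function. Normal TrRas2 can continue cycling without switching off the mutant protein, so one expressed extra copy should raise total signalling. Integration site may alter the strength of expression, which three independent transformants will help reveal, and the matched control accounts for the selection marker.

Given the stated role of TrRas2, the transformants should produce fewer spores than the control after five days on potato dextrose agar, and more highly branched hyphae after 48 hours in glucose minimal medium. The size of the differences may vary among transformants, but their direction should agree. The design is suitable for obtaining the intended sparsely sporulating strain.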